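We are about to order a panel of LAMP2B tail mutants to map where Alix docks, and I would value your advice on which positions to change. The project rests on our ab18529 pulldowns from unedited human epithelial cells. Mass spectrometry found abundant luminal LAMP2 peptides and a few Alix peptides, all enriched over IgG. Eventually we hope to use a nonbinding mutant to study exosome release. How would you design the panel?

Hold the order, because you may be mutating the wrong isoform. Alix associates with LAMP2A, which ab18529 can precipitate in quantity. Your luminal peptides are common to all isoforms, and enrichment over IgG cannot separate them.

Start by testing saved eluate with the LAMP2A antibody ab18528. If it is positive, disrupt exon 9A, check that LAMP2B and Alix are still expressed, and redo the pulldown. Design the mutants if Alix still comes down, provided it drops out in LAMP2B-null cells. If removing LAMP2A eliminates Alix recovery, direct your mapping toward LAMP2A instead.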